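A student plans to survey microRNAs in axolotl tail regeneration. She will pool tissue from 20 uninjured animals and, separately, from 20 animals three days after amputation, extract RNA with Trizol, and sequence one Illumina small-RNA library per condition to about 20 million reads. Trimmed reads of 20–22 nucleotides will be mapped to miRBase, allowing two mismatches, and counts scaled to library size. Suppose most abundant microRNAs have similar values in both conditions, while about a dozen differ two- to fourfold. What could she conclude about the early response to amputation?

Let's start with what this pipeline assumes. It grew up around animals whose microRNAs are well catalogued, whereas for axolotl we rely largely on other species' entries. Does that lose the signal? Mostly not, because abundant vertebrate microRNAs are highly conserved, and the huge axolotl genome hardly matters when we map to mature sequences. We will miss salamander-specific microRNAs and variants outside 20–22 nucleotides, and two mismatches can blur close relatives, so some hits are best named by family.

Next, scaling to library size assumes that no dominant species shifts enough to drag the rest with it. That would move most abundant microRNAs together, but here most stay level, so it is an unlikely source of a dozen two- to fourfold differences.

Finally, are we comparing the same cells? By day three we have wound epidermis, immune cells and damaged muscle. A changing mixture could readily shift a cell-specific microRNA twofold. That is still part of the response, but we cannot assume regulation within cells.

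So she can conclude that the abundant, conserved microRNA profile is broadly stable at three days, with about a dozen candidates changing in relative abundance. One pool per condition makes this a shortlist, which qPCR in separate animals and in situ hybridisation can confirm and localise before she tests any role in regeneration.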